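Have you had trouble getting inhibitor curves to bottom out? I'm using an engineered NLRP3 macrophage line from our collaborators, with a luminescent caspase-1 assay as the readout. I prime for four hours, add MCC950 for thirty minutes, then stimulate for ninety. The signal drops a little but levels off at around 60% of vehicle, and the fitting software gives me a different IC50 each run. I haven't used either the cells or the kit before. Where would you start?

I'd start by checking how much of that remaining 60% is really caspase-1. The substrate in these kits can also be cleaved by the proteasome and other caspases, so MCC950 may be working fully above a high background. The wandering IC50 probably comes from fitting such a small drop.

Run one plate with medium alone, primed cells, stimulated cells and stimulated cells with 10 µM MCC950. Read each with and without the caspase-1 inhibitor Ac-YVAD-CHO, and save supernatant for an IL-1β ELISA. If YVAD leaves the same floor and MCC950 removes the IL-1β, it's background. Subtract the YVAD-resistant signal, check that you added the proteasome inhibitor if the kit supplies one, and try assaying supernatant, which is often cleaner.

If YVAD goes well below the MCC950 plateau, suspect the cells. Ask your collaborators today exactly what was engineered: is the NLRP3 mutated, overexpressed or fused to anything? MCC950 holds NLRP3 closed, so some activating mutations, such as mouse L351P, reduce sensitivity. Tags that force clustering can too, probably by loosening the closed state. Caspase-1 activity in primed cells before stimulation is the clue. In that case, add the drug before priming or induction and lower expression if you can. A clustered fusion may resist even early dosing, so try 1.5 to 6 µM CY-09, which binds differently, on that schedule. If resistance remains, 20 µM VX-765 is a better control for full inhibition.

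Less likely, the compound has deteriorated or your stimulus also engages another inflammasome. Test fresh drug on primed wild-type macrophages with 5 to 10 µM nigericin for 45 to 60 minutes, keeping the drug present throughout. Expect an IC50 around ten to a few hundred nanomolar, and nearly complete inhibition by 10 µM.

For the next curve, use half-log steps from 1 nM to 10 µM in triplicate with matched DMSO. Read at a fixed time, about an hour after adding reagent, and only trust an IC50 when both plateaus are defined.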